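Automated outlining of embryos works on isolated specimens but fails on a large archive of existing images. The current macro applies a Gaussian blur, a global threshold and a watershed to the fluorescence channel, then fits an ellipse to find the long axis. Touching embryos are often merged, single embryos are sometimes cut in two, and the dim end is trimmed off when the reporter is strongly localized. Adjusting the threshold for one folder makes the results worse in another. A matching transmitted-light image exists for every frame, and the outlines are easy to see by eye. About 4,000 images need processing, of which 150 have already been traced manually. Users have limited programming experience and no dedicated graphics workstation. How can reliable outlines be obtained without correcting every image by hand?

Segment the transmitted-light images with Cellpose, then apply those outlines to the fluorescence. No fluorescence threshold will work throughout, because the outline depends on the very asymmetry you are measuring.

Cellpose has a graphical interface and runs on an ordinary computer. Try a lighter pretrained model, such as cyto3 in Cellpose 3, on 20 varied images, downsampling so that embryos are about 100 pixels long and setting the diameter accordingly. If it outlines individual cells or misses embryos, fine-tune it. Convert your tracings to label masks, train on about 120 and reserve 30 from different folders for testing. Every embryo in a training image must be traced, since untraced ones are learned as background. A free Colab GPU session is usually sufficient for training.

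Accept the model when overlap with the manual outlines is around 0.9 and the asymmetry values agree, particularly for strongly localized reporters. Run the archive overnight or over a weekend, import the outlines into Fiji at the original scale, check channel alignment and keep your ellipse fit, dropping the watershed. Flag unusual areas, aspect ratios and border contacts, and review only those plus a random 5%.

If installation is an obstacle, ilastik is a good alternative. Train it on interior, edge and background classes, but expect more corrections where embryos touch.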